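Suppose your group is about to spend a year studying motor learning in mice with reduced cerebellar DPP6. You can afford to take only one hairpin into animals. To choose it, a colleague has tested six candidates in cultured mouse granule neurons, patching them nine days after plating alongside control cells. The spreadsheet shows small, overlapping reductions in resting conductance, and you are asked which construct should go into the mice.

Each value in that spreadsheet comes from a neuron whose electrical properties were still developing. DPP6 knockdown changes conductance much more once cultures stabilise, at about two weeks. Same-day controls cannot supply that missing effect, so you could discard a good hairpin.

Before choosing, repeat the screen on days 14–18. Confirm that controls fire repetitively and have steady resting potential and input resistance, then compare G = ΔI/ΔV across interleaved conditions. The timing evidence is only qualitative, and the ranking may not change, but you will be choosing from more fully developed effects.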